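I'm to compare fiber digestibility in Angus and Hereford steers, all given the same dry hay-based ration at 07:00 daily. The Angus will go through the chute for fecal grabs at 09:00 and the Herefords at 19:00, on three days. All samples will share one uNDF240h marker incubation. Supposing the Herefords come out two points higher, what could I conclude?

Variation between batches of rumen inoculum is the obvious worry, but a single incubation removes it. What bothers me is that each group has its own hour. When a measurement oscillates daily, identical groups observed at different phases can differ reproducibly.

In dairy cows fed a dry ration each morning, fecal marker oscillates, probably because digesta advances unevenly. It and calculated fiber digestibility tend to be lowest 0–4 hours after feeding and to peak around 12. My Angus sit at hour 2 and my Herefords at hour 12. If steers are similar, which I can only suspect, timing could supply the whole supposed Hereford advantage.

So I couldn't claim a breed effect. I'll put both breeds on one schedule for three days. In cows, hour 8 alone, or hours 12 and 24 averaged, should approximate the daily mean, so I'll try 15:00. First I'll compare that with composites of three-hourly, round-the-clock samples from several steers of each breed, and shift the hour if the differences consistently point one way.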